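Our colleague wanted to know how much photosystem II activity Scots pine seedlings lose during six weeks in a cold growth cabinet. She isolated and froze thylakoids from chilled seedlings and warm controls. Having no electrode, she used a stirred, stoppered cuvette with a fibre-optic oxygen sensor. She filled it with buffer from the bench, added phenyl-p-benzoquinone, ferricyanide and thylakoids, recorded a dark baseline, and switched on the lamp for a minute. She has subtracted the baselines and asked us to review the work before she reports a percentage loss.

Repeat the measurements in buffer purged to zero oxygen with nitrogen, both before and just after adding the thylakoids. Bench buffer is close to air saturation, and in it pine thylakoids consume oxygen when illuminated, apparently around photosystem I. Her acceptors do not prevent this, and a dark baseline cannot capture a reaction driven by light. An optical sensor records production minus consumption just as an electrode does. Because uptake strengthens with cold acclimation, her percentage probably overstates the loss.

She should treat every sample as follows.

1. Calibrate the sensor at 10–12 °C, and confirm with a blank that the lamp does not shift its reading.
2. Add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed thylakoids need no uncoupler.
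3. Close the cuvette and bubble nitrogen through a needle until the reading is zero.
4. In darkness, add thylakoids containing 50 µg of chlorophyll. They bring oxygen with them, so keep bubbling until the reading is zero again. About ten seconds is typical in a small electrode chamber, but she should follow her own sensor.
5. Stop the gas, seal without bubbles, and promptly illuminate for 60 seconds.
6. Fit an early linear stretch, since newly evolved oxygen can restart the uptake. Multiply the drift-corrected slope (nmol/mL/min) by the volume (mL) and by 60, then divide by chlorophyll (µg), to obtain µmol O₂ per mg chlorophyll per hour.
7. Report this rate and the 60-second yield, both as net values.

Support for purging comes from limited work on Scots pine, so she should also run matched aliquots in air. If those traces are lower or turn downward, oxygen was interfering, and the percentage loss should come from the purged runs.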